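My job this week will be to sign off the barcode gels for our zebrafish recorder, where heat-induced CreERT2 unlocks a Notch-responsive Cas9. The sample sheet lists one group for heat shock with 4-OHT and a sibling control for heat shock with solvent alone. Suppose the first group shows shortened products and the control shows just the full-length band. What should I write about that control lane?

I'd worry about an unedited lane if it came from drug-treated fish given one shock and someone took it to mean that Notch had been silent. That treatment leaves most brain barcodes intact, and broad labelling needs an early shock followed by repeated short pulses.

This control, though, gets no 4-OHT. Unlocking Cas9 takes the drug as well as heat, so a full-length band alone is exactly what I should see, and extra heating would serve no purpose. I'll record it as a clean negative with no visible editing and sign off the lane.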